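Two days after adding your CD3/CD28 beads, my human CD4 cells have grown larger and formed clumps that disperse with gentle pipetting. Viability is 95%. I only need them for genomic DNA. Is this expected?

Yes, that's expected. Activated CD4 cells enlarge and cluster around the beads, and 95% viability indicates a healthy culture.

You can harvest now if you have enough, allowing roughly 6 µg of DNA per million cells before extraction losses. Pipette thoroughly to release the cells, place the tube on a magnet for one to two minutes, then pellet the cells from the supernatant and wash with PBS. Extract straight away or freeze the pellet at minus 80°C.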